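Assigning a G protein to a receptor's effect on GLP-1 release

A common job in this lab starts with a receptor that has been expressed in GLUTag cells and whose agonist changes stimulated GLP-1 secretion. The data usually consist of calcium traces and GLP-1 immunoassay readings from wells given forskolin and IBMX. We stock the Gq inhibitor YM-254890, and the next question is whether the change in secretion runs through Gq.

1. Replace forskolin/IBMX with 300 nM phorbol 12-myristate 13-acetate (PMA). This choice matters most. YM-254890 (YM) suppresses forskolin/IBMX-evoked secretion without your receptor, even at 100 nM, which can conceal a rescue or mimic Gq dependence. Forskolin alone is also suspect. PMA activates protein kinase C downstream of Gq and is spared. Expect roughly fourfold stimulation over two hours in 1 mM glucose.

2. Titrate YM against the agonist's calcium response, starting near 100 nM with 15–30 minutes of pretreatment. Take the lowest dose giving near-maximal block. Check that calcium responses to 15 mM KCl survive, to exclude a general loss of responsiveness.

3. Run basal, stimulus-only and stimulus-plus-agonist wells, with vehicle or YM, in receptor-expressing and control cells. Examine the stimulus-only wells first, because everything else depends on YM sparing them.

4. Verify that the receptor's effect is visible. Under PMA, agonist-driven inhibition may be modest and constitutive inhibition may vanish. If the effect is lost, pilot 50 mM KCl, which is largely spared but less well tested. Findings obtainable only with forskolin/IBMX remain provisional until confirmed genetically.

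5. Calculate 100 × (stimulus plus agonist / stimulus only − 1) separately for vehicle and YM, and compare across independent experiments. A shrinking effect supports Gq involvement, while an unchanged effect despite verified blockade argues against it. Inspect raw values, since ratios cannot fully repair heavy suppression.

6. Test Gi/o with overnight pertussis toxin at 100 ng/mL, using inhibition by 1 µM somatostatin as the positive control. The toxin spares forskolin/IBMX, so that stimulus is acceptable here. Measure secretion itself, because calcium and cAMP can rise while release falls.

This guidance rests on one cell line and one Gq inhibitor. For other combinations, first test each stimulus with and without inhibitor.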